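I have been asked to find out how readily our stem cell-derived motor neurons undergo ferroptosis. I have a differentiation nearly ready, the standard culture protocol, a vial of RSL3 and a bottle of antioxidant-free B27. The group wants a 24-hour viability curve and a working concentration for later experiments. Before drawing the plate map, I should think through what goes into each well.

The special B27 takes care of only one ingredient. Our standard medium also contains β-mercaptoethanol (BME). My instinct is to ignore it, because extra cysteine should hardly matter once GPX4 itself is inhibited. But BME can block killing by RSL3 as well, so I might record an effect of the medium as a property of the neurons.

That means I need sister wells with and without BME, otherwise identical. I will replace the medium properly and make the BME-free arm's dilutions without it, since adding drug one-to-one would merely halve the thiol. Vehicle wells will tell me whether withdrawal alone does harm.

Each arm gets a twofold series from 2 µM to less than 1 nM. After subtracting each medium's blank, I will normalize to its own vehicle signal and take the ratio of EC50s, with BME over without. Not every lab finds protection, so I want that number for our cells. The working concentration will come from the BME-free arm, once I have checked ferrostatin-1 rescue at 1 µM and lipid oxidation.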